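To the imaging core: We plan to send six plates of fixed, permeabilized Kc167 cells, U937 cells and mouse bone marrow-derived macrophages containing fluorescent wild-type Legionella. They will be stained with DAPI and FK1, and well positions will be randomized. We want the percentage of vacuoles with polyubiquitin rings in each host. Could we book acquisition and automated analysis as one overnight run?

Your randomized layout takes care of our usual worry, plate edge effects.

We would still split the booking, because one detection rule will be applied to cells whose interiors may differ in brightness. Features fade into a strongly stained interior and get logged as absent. As FK1 also reports cytosolic polyubiquitin, your brightest host could wrongly rank last for recruitment.

Intact mouse macrophages and U937 cells generally work, yielding around 55–80% positive. Accounts of masking in U937 are mixed, however, and in Kc167 it remains unconfirmed.

Please first send one test plate of intact cells, with wild type and a dotA negative control in every host. We'll image it at common, unsaturated settings. If the controls are distinct throughout, we'll confirm the overnight slot. If bright cytosol obscures the wild-type rings in any host, allow time to make postnuclear supernatants from fresh infections of all three, spin the vacuoles onto coated coverslips, and fix and stain those with FK1 and a membrane marker.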